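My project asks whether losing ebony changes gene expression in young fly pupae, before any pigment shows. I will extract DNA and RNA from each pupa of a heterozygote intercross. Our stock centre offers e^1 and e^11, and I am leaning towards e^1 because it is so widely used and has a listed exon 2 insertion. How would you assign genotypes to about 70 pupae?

Ordinarily you would flank the listed insertion and expect a larger or missing band, but e^1 may give an ordinary wild-type-sized product. You would then miscall about three quarters of your pupae. Not every lab's results agree, so test dark homozygotes if you keep it.

I would order e^11. Map its approximately 500 bp deletion, then amplify across it. A 1,000 bp normal band shrinks to around 500 bp, and carriers should show both. Expect ebony mRNA to be high in your expression data, even though this allele makes no detectable Ebony protein.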